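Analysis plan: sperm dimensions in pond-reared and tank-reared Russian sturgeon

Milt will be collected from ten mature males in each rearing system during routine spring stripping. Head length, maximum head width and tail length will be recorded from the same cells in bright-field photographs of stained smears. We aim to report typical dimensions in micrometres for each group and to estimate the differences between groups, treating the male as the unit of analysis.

Smears will receive Spermac fixative for 5 minutes, drying at 37 °C for 15 minutes, and solutions A, B and C for 1 minute each, each followed by tap water. Diff-Quik and plain eosin are excluded because brief exposure shows cells poorly and longer exposure swells heads, a bias that uniform processing would not remove. Initial slides will be air-dried and screened at 1000× for rounded heads and unstained tail tips. Once they pass, we will measure about 30 cells per male and compare the groups using each male's means.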